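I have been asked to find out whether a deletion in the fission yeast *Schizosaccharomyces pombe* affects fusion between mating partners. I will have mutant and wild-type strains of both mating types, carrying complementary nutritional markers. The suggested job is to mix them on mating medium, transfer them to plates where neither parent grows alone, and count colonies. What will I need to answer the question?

My colonies will depend on pairing and later growth as well as fusion. In *Cryptococcus deneoformans* JEC21 × JEC20, losing KAR5 from both parents lowers counts while joined cells fuse about normally. That may not carry over to my yeast, so I need to check. I will make one parent fluorescent, run wild type alongside, and score about 100 joined pairs per cross for signal in both partners, once wild type has had time to fuse. I will say that paired cells fail to fuse only if that fraction falls.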